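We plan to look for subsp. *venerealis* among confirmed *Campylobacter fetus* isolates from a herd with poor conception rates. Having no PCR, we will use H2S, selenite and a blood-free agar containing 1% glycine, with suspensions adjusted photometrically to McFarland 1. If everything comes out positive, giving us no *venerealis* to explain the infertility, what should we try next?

An overloaded plate is the usual suspect, but your measured inoculum makes that unlikely.

Before seeking another disease, notice that one all-or-nothing reading would have eliminated every candidate. Such rules lose real cases that depart from type, so revisit the rejects. Cell biologists do this by replating apparently empty wells, which can hold progenitors whose clones were too small to see.

Your rejects might be *venerealis* biovar intermedius, which is also H2S- and selenite-positive. I can only suspect this on your agar, but you risk clearing an infected herd.

Growth at 1% doesn't establish subsp. *fetus*, since *venerealis* can tolerate up to 1.1%. Try duplicates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Check your medium with genetically typed *fetus*, *venerealis* and intermedius: all should grow without glycine, and only *fetus* beyond 1.1%. If so, call isolates presumptive *fetus* only when they exceed 1.1%, and refer the rest for genetic typing.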